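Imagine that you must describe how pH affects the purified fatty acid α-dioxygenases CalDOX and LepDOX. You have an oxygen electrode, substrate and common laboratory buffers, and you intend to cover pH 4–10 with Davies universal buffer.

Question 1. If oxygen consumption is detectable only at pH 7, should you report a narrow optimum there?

Reporting a narrow optimum would mistake a buffer effect for the enzymes' pH preference. Both stay near maximal from pH 6 to 9 in suitable single buffers. Davies buffer leaves activity only at pH 7, at about a tenth of the rate in Tris.

Question 2. How should the measurements be made?

Use sodium acetate for pH 4–6, Tris–HCl for 7–9 and glycine–NaOH for 9–10, each 0.1 M. Avoid 0.1 M phosphate, which also depresses activity strongly. Take initial rates at 25 °C with constant enzyme, 2 mM myristic acid and 1% (v/v) Triton X-100. Check each reaction's pH and plot the buffers individually, overlaps included.

Question 3. Can you count on that working?

Yes, for these two enzymes you can rely on it to reveal the plateau. For another homologue the benefit isn't established, so compare its usual buffer with 0.1 M Tris–HCl at pH 7 under identical conditions. For CalDOX and LepDOX, go straight to the three buffers and adopt pH 7 Tris for daily assays.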